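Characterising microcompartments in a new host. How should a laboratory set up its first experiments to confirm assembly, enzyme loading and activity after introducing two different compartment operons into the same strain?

Start by comparing the dual strain with each single-operon strain and an empty-vector control, so that host problems can be separated from interference between compartments. The main risk is that related shell proteins mix and form hybrid or defective shells.

Use independently inducible promoters and verify the constructs by sequencing. Screen three inducer levels per operon in small cultures, at 25 to 30 °C for a host such as E. coli. Take the lowest levels giving good expression into 200 to 500 mL cultures, in biological triplicate.

- For assembly, examine cells by thin-section EM, looking for discrete polyhedra rather than polar aggregates or tubes. Purify the particles, typically by gentle lysis, pelleting and a 10 to 50% sucrose gradient, then check peak fractions by negative staining. If your pair is alpha-carboxysomes and Pdu, split the culture before lysis and run each type's standard protocol unchanged, since either can miss the other population despite their similar sizes. This may vary by host, so assay both enzymes in both preparations.

- For loading, blot every fraction, including the pellet, for one shell protein and one enzyme from each system. Comigration is suggestive, but protease protection, compared with disrupted particles, is stronger evidence. A strain expressing cargo without shells shows whether aggregates sediment in the same place.

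- For activity, assay intact and disrupted particles and normalise to the amount of enzyme. Carboxysomal Rubisco can be measured by radiocarbon fixation or an NADH-coupled assay after activation with magnesium and bicarbonate. Pdu diol dehydratase can be measured by the MBTH aldehyde assay, with adenosylcobalamin in dim light.

- For separate identity, use double immunogold labelling, or capture one shell type and identify its partners by mass spectrometry. Gradients alone may not resolve the two populations.

Fluorescent cargo fusions make a quicker first screen when EM access is limited, although aggregates also produce puncta. Growth on a pathway-dependent substrate is a good later test of function in the cell.

If each system works alone but fails in combination, lower expression and try sequential induction before redesigning anything. Save a sample from every purification step, since missing particles often turn up in the discarded debris pellet.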